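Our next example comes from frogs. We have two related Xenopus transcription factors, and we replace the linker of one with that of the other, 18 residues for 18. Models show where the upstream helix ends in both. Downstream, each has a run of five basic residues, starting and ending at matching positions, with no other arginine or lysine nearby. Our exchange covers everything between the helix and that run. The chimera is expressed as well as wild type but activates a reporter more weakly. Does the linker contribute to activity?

Readings like this come from constructs made by lining up two proteins, counting back from a conserved position and exchanging the corresponding pieces. So ask yourselves what actually moved.

Counting causes trouble when the donor has a longer charged run than the recipient. Its first residue can slip into the exchanged piece, and the linker takes the blame for an altered binding motif. In that event, we would align the complete runs with an internal gap and cut outside them.

But look at our proteins. Both runs contain five residues, and their edges are clear. There is no surplus residue to carry over. The ordinary exchange already leaves the recipient's motif intact, so we have no reason to shift the cut or build extra boundary variants.

We confirm the clone's sequence as always, normalize the reporter signal, and compare it with wild type across independent replicates. Expression is matched, so a reproducible drop means just what it appears to mean. Yes, the linker contributes to activity in this assay.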